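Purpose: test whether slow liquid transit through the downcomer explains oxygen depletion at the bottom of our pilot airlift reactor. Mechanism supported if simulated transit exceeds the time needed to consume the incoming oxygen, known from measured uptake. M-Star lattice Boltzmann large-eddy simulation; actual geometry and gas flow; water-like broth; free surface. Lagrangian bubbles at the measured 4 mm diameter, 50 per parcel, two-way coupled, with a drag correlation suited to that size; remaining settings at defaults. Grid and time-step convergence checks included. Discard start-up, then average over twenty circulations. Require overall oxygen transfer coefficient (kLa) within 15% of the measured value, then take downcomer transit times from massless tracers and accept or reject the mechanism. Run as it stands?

Downcomer transit is set by the balance between loop friction and the difference in gas holdup between riser and downcomer. Actual geometry, gas flow, measured bubble size and suitable drag constrain that balance. Twenty circulations should give a useful mean, and massless tracers follow the liquid without disturbing it.

Parcels are meant only to save computation, but with two-way coupling they also determine how momentum enters the liquid. Fifty 4 mm bubbles contain about 1.7 mL of gas, so each parcel carries the buoyancy of a 15 mm bubble along a single trajectory. Concentrating that force can create a local upflow that the parcel then rides, shortening gas residence and changing holdup. It can also alter plume spreading and gas carry-under into the downcomer. These effects act directly on the force driving circulation, and their size here is unknown.

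Grid and time-step checks do not settle this, because every run retains the same grouping. A finer grid may even concentrate the force further.

Nor does matching kLa settle it. That coefficient combines interfacial area with a modelled transfer rate, often dependent on local dissipation, and averages over the vessel. Lower holdup and higher dissipation can offset each other, leaving kLa within 15% while liquid velocity is substantially wrong. Since the verdict compares transit time directly with oxygen consumption time, such an error could reverse it.

The plan should therefore gain one check before it is used to judge the mechanism. Repeat a case on the chosen grid with progressively fewer bubbles per parcel, ideally down to one, at the same gas flow, until downcomer transit time stops changing. Use that parcel size for the production run, and accept or reject the mechanism from the resulting transit times.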